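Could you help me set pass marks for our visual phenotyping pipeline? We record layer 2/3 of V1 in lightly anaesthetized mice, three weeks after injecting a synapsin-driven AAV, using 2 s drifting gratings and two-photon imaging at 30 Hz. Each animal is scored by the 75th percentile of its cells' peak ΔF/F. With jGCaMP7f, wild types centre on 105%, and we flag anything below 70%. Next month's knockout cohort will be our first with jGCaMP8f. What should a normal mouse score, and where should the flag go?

Expect a healthy mouse to score about 40%, and retire the 70% flag. Although jGCaMP8f responds more strongly to a single spike, its grating peaks under your conditions are only about 0.4 times those of jGCaMP7f. Keeping the flag, or trimming it slightly, would make normal animals look impaired.

Your frames are 33 ms apart, so brief peaks slip between them. Quicker decay and a more linear response probably also limit build-up during spike trains.

1. Align the analysis first. Subtract 0.7 times the neuropil signal, average the 0.7 s before each grating to get F0, and compute (F − F0)/F0. Take each cell's peak at its preferred stimulus. Use five trials and the same inclusion rules throughout, reprocessing the old data if necessary.
2. Convert the benchmark: 105% × 0.4 = 42%. The factor would be about 0.85 for jGCaMP8m or 1.9 for jGCaMP8s.
3. Call cells responsive when one-way ANOVA shows a stimulus-evoked increase at P < 0.01. Remove any inherited ΔF/F floor, which would discard good jGCaMP8f cells. If you fit decays, also require a trial-averaged peak four standard deviations above baseline.
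4. Place the flag using the spread of per-animal scores in wild types expressing jGCaMP8f. The conversion rests on limited data and gives only an approximate centre, with no between-animal limits. Take your norm for responsive fraction from these controls too.
5. Test for missed peaks by recording a narrower field at about 120 Hz, keeping every fourth frame and comparing amplitudes. Treat blank periods identically, since noise also raises maxima. Faster scanning may not restore your old values, because sampling is probably only part of the cause.

Measure the ratio afresh if you change the frame rate, stimulus, cell type or expression method, move to awake mice, or adopt a time-averaged score.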